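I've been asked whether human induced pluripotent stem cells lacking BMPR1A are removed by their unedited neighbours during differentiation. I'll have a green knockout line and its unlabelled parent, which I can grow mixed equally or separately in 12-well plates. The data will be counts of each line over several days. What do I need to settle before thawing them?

Seeding density comes first. My instinct is to pack the wells so that the lines have to fight, but in differentiating mouse embryonic stem cells, crowding weakens the removal of Bmpr1a−/− cells by wild-type cells. A full well could give me a false negative. Labs differ on that result, and it isn't established for human cells, so I need to look for it here.

I'll borrow the mouse starting point of 40,000 cells per line per well, then bracket it with totals of 40,000, 80,000, 160,000 and 320,000 in triplicate. Each mixture gets single-line wells at the same total, fed identically. Those also tell me whether my cells tolerate sparse plating.

Expansion is the final knockout count divided by the number seeded. I'll divide expansion in the mixture by expansion alone, and read values below one as elimination. Values near one everywhere would send me to check differentiation, medium and a known loser.

If the ratio climbs with density, I'll run the experiment at a lower density where the single-line wells stay healthy. Otherwise, I'll keep one that shows elimination.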